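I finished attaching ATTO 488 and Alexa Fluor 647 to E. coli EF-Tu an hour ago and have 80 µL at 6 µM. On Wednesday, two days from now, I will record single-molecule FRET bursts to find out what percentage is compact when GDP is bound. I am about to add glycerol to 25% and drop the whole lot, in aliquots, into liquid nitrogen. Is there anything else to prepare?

Keep Wednesday's portion unfrozen, on ice and dark, and measure sooner if you can. Even with glycerol and flash-freezing, thawed labeled EF-Tu can unpredictably show a population at E = 0.9–1 that passes for compact protein and would inflate your percentage.

Freeze only spares. Record replicate GDP histograms from the unfrozen portion, then test every spare you thaw against them, because one good tube cannot vouch for another. If the fraction above 0.9 rises by more than the variation among fresh replicates, label new protein. Shelf life on ice is unknown, so repeat that control each session.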